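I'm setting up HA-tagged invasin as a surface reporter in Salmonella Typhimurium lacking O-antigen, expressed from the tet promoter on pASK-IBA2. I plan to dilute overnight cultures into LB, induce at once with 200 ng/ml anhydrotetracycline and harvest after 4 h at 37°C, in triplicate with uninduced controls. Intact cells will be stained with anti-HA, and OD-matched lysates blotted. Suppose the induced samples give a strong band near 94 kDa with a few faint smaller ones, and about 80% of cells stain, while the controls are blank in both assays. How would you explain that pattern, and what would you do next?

The band and the staining answer different questions, so it helps to take them together. A product near 94 kDa fits essentially full-length tagged invasin, and faint smaller bands fit modest proteolysis of an overexpressed outer membrane protein. The blank controls show that both signals depend on induction. Antibodies cannot cross an intact outer membrane, so staining points to surface exposure, helped here by the absence of O-antigen that could shield the tag.

One concern is burden, because you induce fully from the moment of dilution and invasin draws on the Sec and Bam machinery. Some slowing is plausible, and OD matching would hide it on the blot. However, slower growth cannot create an HA band or surface epitopes. It would matter for later physiological comparisons, but hardly for whether the reporter is displayed.

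A related possibility is that envelope damage lets antibody reach tag stranded in the periplasm, which uninduced controls would not reveal. To explain your result, though, most cells would have to be permeable to a 150 kDa antibody. That is unlikely for unfixed cells from a culture that grew reasonably, especially as invasin normally exports its own passenger domain in enterobacteria.

I would read the pattern as tightly induced, largely intact invasin displayed on most cells. The unstained fifth probably reflects low expression, the staining threshold or some plasmid loss. Next, I would treat intact cells with proteinase K, expecting loss of staining and of much of the full-length HA band while a periplasmic marker stays protected. Include a viability dye and compare induced and uninduced growth curves. If growth lags appreciably, lower the anhydrotetracycline or induce later, then go ahead with the reporter.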